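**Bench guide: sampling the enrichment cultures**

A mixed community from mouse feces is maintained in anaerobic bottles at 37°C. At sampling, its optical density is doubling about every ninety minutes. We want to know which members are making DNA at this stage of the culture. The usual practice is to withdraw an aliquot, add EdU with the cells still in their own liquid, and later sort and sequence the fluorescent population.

The usual practice is sound. Added broth is needed when fecal cells sit in buffer-diluted fecal supernatant, which gives almost no signal. This culture's doubling density shows that its liquid already supports replication, and changing it would alter the conditions of interest.

1. Withdraw two aliquots anaerobically and keep them warm, so growth continues.
2. Give one 20 µM EdU and incubate both for three hours. The untreated aliquot will measure background.
3. Fix both in 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green. Identical processing makes them comparable.
4. Express positives as a share of DNA-stained cells and subtract the untreated share, which removes nonspecific signal.
5. Sort for a time equal to cells needed / (corrected share × event rate × recovery), allowing for losses.
6. Sequence positives, sheath fluid, and the culture before and after incubation. Assess enrichment against the latter, since composition drifts.

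Treat unlabeled members cautiously, because some bacteria grow without incorporating detectable EdU.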